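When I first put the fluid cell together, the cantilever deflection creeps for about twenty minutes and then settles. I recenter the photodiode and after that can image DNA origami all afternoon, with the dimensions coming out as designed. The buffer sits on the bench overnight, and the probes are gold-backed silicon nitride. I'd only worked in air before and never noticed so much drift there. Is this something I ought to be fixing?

No, this is normal settling, and origami that measures as designed all afternoon is good evidence that the setup is fine.

Gold and silicon nitride expand differently, so the cantilever bends with tiny temperature changes as the laser, cell and liquid equilibrate. Surface stress also changes as the two faces adjust to the buffer, and an O-ring may need time to relax. Your air probes were probably much stiffer, and tapping feedback largely hides slow changes in static deflection.

Keep assembling the cell, waiting twenty minutes and recentering just before you engage. Your buffer is already at room temperature, which helps. To save time, switch on the instrument and laser 30 to 60 minutes early and wet the probe in plain buffer while you prepare the sample. Expect a shorter repeat after exchanging liquid. Probes without a metal coating drift less, but give a weaker signal and aren't worth switching to for this work.

I'd only investigate if the drift continued beyond an hour, came in sudden jumps or was accompanied by a falling sum signal. In that case, look for a bubble, a leak, evaporation or a loosely seated chip.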